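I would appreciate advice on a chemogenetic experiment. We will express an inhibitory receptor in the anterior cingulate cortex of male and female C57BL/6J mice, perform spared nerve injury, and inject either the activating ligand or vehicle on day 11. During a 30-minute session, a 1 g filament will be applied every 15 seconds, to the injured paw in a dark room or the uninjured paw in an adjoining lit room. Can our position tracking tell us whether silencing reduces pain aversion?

Each track is the product of a mouse's preference for darkness, its exploration and its reaction to the filament. With your strain, injury and schedule, vehicle males head increasingly for the light, while females can fail to show a detectable rise. Silencing needs a measurable response to act on, just as an analgesic does, so a mixed-sex average could understate its effect.

1. Plot percent time in light for individual vehicle mice over six five-minute intervals, separating the sexes and inspecting their opening values.
2. Define each shift as the closing interval minus the opening one. Require the confidence interval for a sex's mean vehicle shift to sit above zero.
3. Where it does, estimate ligand shift minus vehicle shift with a confidence interval. This is a practical score, though its superiority as an index of aversion is unproven.
4. Alongside your usual ligand controls, include injured mice of each sex that receive no filament. A clearly greater shift with stimulation supports avoidance. The vehicle curve alone cannot exclude exploration or habituation.

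Keep the sexes apart unless both avoid stimulation relative to controls and have similar starting preferences, shifts and ligand responses. If one misses the requirement in step 2, publish its curves and describe silencing as inconclusive in that sex.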